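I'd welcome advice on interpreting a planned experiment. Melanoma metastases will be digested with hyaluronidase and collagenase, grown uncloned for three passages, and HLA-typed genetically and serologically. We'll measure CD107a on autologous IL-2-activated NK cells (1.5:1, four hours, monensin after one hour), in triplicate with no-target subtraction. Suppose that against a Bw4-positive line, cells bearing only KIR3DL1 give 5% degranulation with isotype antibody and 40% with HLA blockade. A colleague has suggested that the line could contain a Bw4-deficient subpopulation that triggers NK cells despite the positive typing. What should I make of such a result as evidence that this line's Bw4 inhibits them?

Your colleague's subpopulation is possible, since bulk typing can miss a minority in an uncloned line. However, those cells would trigger NK cells in both arms. At 1.5:1 over four hours, each NK cell probably samples a few targets, so a large, stimulatory Bw4-deficient fraction would push the baseline towards 40%. Your baseline is only an eighth of that, which roughly limits such cells to a tenth or so of the targets, even if they caused all of it. They would narrow the 35-point rise and could not create it.

The other question is whether blockade does anything besides release KIR3DL1. A target-bound IgG can trigger CD16, which an isotype control would miss, but the customary IgM or F(ab′)2 blocker avoids this. Pan-class I blockade also releases other receptors, although a gate excluding other KIRs and NKG2A removes the main alternatives. Residual LILRB1 inhibition is unlikely to explain an eightfold change.

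With that usual reagent and gating, I would take the result as strong evidence that the line's Bw4 inhibits these cells through KIR3DL1. A small deficient subpopulation could contribute to the remaining 5%, but it would not undermine that conclusion.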